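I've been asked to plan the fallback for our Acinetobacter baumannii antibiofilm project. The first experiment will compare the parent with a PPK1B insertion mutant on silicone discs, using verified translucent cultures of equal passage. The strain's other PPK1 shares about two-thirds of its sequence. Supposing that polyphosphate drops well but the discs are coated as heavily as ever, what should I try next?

Phase variation is the obvious worry, but the cultures will be matched for it. What bothers me more is that a related enzyme stays in the cell. Lowering a shared product tells me who makes much of it, and leaves open which maker a behaviour needs. If I switched pathways at that point, I would be writing off PPK1A untested, along with any inhibitor that reaches it.

The two copies can split in just this way: PPK1B loss reduces polyphosphate without reducing biofilm, and PPK1A loss reduces biofilm with the pool nearly intact. There is no known mechanism, labs don't all agree, and silicone needs testing in its own right.

So my next strain is a PPK1A mutant, and I won't discard it for having normal polyphosphate. I'll measure polymer and disc biofilm separately in the parent and both mutants. A defect gets a complementation test. If neither shows one, I'll build the double mutant.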